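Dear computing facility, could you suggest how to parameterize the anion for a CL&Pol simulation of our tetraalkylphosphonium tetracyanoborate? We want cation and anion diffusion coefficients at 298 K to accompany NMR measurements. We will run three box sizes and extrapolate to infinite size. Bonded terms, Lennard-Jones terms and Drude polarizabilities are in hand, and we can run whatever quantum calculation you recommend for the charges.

Dear colleague, finite-size error is the usual concern with diffusion, but your extrapolation covers it. I would attend to the fact that a species with a concealed centre is entering a model with feedback. Fitting to the surroundings says little about such a centre, and feedback can turn a tolerable misassignment into a large error.

This is probably why conventional CHELPG charges fail for tetracyanoborate, with boron and carbon as the centre and induced dipoles as the feedback. Whatever the reason, the anions gather together and both ions move some four to seven times too slowly, which could make you doubt sound NMR data. A fixed-charge test can look fine.

Please optimize the anion and send us its wavefunction for an atomic dipole moment corrected Hirshfeld (ADCH) analysis. We will return symmetry-averaged charges totalling −1. Put them in the topology unscaled, before adding Drude particles. Their agreement with experiment depends on scaling Lennard-Jones well depths only between cation and anion, so verify that in the generated file. Before running all three boxes, check density, diffusion and the anion–anion radial distribution function in one.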